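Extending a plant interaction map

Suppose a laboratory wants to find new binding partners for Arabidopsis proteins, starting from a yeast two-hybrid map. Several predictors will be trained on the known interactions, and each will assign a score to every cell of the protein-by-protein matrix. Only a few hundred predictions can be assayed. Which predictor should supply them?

Most people would rank all pairs together and take the cross-validation winner. In a human two-hybrid map, however, a leading predictor can propose almost nothing but self-pairs, and many confirm on retesting without supplying a partner. This is a reason to check plant predictors too.

Count the self-pairs in each top list. If they are common, remove them from both candidates and held-out positives, exclude training pairs, and recompute precision on fresh top lists. Score self-pairs separately. Choose the model, and the pairs to assay, from the ranking of pairs of different proteins.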